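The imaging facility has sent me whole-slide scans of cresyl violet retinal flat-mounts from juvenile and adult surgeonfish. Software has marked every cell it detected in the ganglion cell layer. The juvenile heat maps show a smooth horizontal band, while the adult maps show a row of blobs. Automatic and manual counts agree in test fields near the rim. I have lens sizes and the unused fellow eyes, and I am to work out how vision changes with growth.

It is tempting to write that the band breaks up with age. Yet a scanner depends on stain as much as I do. If the adults' vitreous clung along the meridian, their densest cells could be nearly invisible, leaving blobs and a peak perhaps two or three times too small. Validation at the rim would miss that, and full coverage would not cure it.

So I will begin with the raw images, placing central and rim fields side by side with identical display settings in both age groups. Strongly coloured cells with space around them count as real sparseness. Faded fields get masked as missing, and any retina whose mask crosses the likely band or peak gets replaced.

For replacements I have the fellow eyes. I will ease away all the vitreous I can without abrading the cells, inspect the centre and meridian once more, and sketch any residue. Each goes ganglion side up, spends the night drying in formalin vapour, and is stained. Then it faces the same inspection.

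On slides that pass, I will check the software against about 200 manual sites, including the band, seeking a coefficient of error under 0.1 and halving the grid at the maximum. Amacrine cells I cannot separate will stay in, with a note, since subtracting a fixed share would probably shortchange the peak.

For each fish I need f = 2.55 × lens radius in mm and a = arctan(1/f) in degrees. Its peak D, in cells/mm², then gives √D/(2a) cycles/degree. I will set the results beside cone maps and relatives of matching size. Any sharper behavioural value would send me back to the slides.

I do not know that gel explains these blobs, and evidence for the size of its effect is slim. If clean, uniformly stained adults still show them, I can report a change with growth.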